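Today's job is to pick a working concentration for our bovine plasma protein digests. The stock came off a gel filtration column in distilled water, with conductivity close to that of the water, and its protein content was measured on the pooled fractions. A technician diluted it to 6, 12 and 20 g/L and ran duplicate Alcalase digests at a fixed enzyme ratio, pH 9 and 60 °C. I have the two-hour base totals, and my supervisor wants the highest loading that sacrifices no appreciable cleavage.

Did anything besides protein and enzyme increase across these runs? With raw citrated plasma, salts and anticoagulant would have, and even the weakest mixture could read substantially low. I would then need to dialyse and reassay before comparing loadings. Here the column has already exchanged the protein into water, the conductivity confirms it, and protein was measured afterwards. Dialysis would add nothing useful, so I can work from the existing totals.

For each vessel I will calculate the degree of hydrolysis, in percent, as 100 × V × N / (m × 0.992 × 8.3). V is the base added in mL, N is its normality, and m is the protein in grams. The constants are the amino group dissociation under these conditions and the peptide bond content in meq/g.

Next I will set the differences between loadings against the spread of the duplicates. If 20 g/L holds up, I will recommend it. If cleavage clearly drops, I will accept that as a loading effect and choose the highest concentration before the drop.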